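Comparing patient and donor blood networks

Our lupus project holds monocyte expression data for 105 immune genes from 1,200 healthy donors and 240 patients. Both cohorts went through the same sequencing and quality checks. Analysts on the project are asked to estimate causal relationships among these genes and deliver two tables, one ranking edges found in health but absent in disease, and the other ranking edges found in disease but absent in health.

1. Decide which table you are making before you resample the donors. Use full-size donor bootstraps for the health-only table and patient-sized donor subsets for the disease-only table. One graph per cohort is inadequate, since the bigger cohort uncovers more of the weak edges that both share. Equalizing everywhere has its own price in missed edges.

2. Bootstrap the patients for both tables. Sample 240 with replacement, fit a graph, and repeat many times. Let p be the fraction of graphs that include a given edge.

3. For the health-only table, do likewise with 1,200 donors to obtain d, and rank on d − p. Cutting donors here would weaken the very evidence you are looking for, which normally does more damage than the imbalance itself.

4. For the disease-only table, repeatedly select 240 donors without replacement to obtain m, and rank on p − m. Patient evidence stays intact while the donor frequency tends to drop, so AUROC generally stays level or improves. Where precision is the priority, assess p − d alongside it, because either may do better.

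5. Validate on simulated cohorts of 1,200 and 240, spanning credible network densities, effect sizes and distributions. Obtain AUROC and precision-recall area for each table, counting adjacencies and directed edges separately. This is necessary because the rule's backing is mostly from sparse linear Gaussian networks of about 100 variables.

6. Set thresholds and choose software from those simulations, where the truth is known. Maximizing F1 gives a usable threshold. PC commonly equals or outperforms FGES with defaults, but may not finish if the panel grows to around 1,500 genes.

7. State the caveats beneath both tables so that readers do not overinterpret them. The scores are not significance tests, weak shared edges can still appear health-only, and neither hidden confounders nor strength changes have been assessed.

8. Recruit patients before additional donors, because enlarging the smaller cohort tends to help more.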